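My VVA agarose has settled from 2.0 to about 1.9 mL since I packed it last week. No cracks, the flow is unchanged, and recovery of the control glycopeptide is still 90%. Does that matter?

No, that's normal. Freshly packed agarose commonly settles by about 5% as the beads bed in, and you still have the same amount of lectin. With no cracks, unchanged flow and 90% recovery, the column is working well, so keep using the same load, wash and elution volumes.

If it has a top frit or flow adapter and a gap has opened, lower it gently to the bed surface. Otherwise, just mark 1.9 mL as the new baseline and run your samples.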